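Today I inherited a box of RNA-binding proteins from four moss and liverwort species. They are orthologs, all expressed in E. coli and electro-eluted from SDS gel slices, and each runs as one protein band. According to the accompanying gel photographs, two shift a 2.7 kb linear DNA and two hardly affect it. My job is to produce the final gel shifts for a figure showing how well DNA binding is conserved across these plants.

Before I attribute anything to evolution, I need to know what else is in these tubes. Coomassie says nothing about nucleic acids, and SDS does not reliably strip them off. An ortholog loaded with bacterial RNA could look as though it had lost DNA binding.

First I will set up three 500 ng samples of each protein, with buffer, DNase I (2 units), or RNases A and T1 (0.5 and 20 units). After half an hour at 37°C, a stained 1% agarose gel will show which enzyme removes which band.

That only identifies contaminants. The real test is whether removing RNA changes binding, so I will digest part of each stock with the smallest effective RNase dose and mock-incubate an equally old part. Age matters because RNA can disappear in the fridge. DNase stays out, as it would attack my probe, and I will set aside undigested protein for RNA-binding controls.

Next I must show that the treated protein is soluble and clean. I want it in the supernatant after spinning, with no RNA on a gel and an A260/280 of roughly 0.5–0.7 after fragment removal. If it drops out or holds on to RNA, my fallbacks are anion exchange and on-column 4–8 M urea washes followed by refolding. Neither is proven to restore DNA binding, so I would have to check.

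Then I will run the paired titrations, beginning at 0.1–0.8 µg protein with 10–15 ng DNA for 30 minutes at 37°C, and adjusting until I see both free probe and the transition. I need probe alone, plus probe with every carried-over RNase dose, because RNase A can bind DNA. Both protein portions also get probe-free lanes, since bacterial DNA survives digestion and may migrate higher afterward.

I will score binding only where free probe fades with dose and neither RNase nor protein alone explains the band. The legend will claim binding in vitro, with no claim about sequence specificity or living plants.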